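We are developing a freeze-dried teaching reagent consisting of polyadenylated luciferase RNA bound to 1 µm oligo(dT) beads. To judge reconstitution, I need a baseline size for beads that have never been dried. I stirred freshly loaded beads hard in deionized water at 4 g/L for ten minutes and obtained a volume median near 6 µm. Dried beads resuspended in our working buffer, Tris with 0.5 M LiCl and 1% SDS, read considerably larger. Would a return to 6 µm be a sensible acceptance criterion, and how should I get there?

Your baseline is very likely a measurement of clusters, so that criterion would pass badly dispersed material. Water seems a safe reference because charged particles repel most effectively at low salt. However, oligo(dT) beads carrying RNA can join up in it within minutes, reaching around 3–6 µm depending on concentration, and hard stirring does not prevent this. In your salty, SDS-containing buffer, dispersed beads should hold at about 1.1 µm.

First, calibrate your sonicator by timing the temperature rise in a known volume of water. The power density is P/V = ρ·cp·ΔT/Δt, with a density ρ of 1,000 kg/m³ and a specific heat capacity cp of 4,180 J/(kg·K).

Second, rebuild the baseline with never-dried, loaded beads in working buffer. Sonicate 0.4 L for one minute at about 50 kW/m³. Size them straight away and every five minutes under stirring, starting at your highest concentration and making any dilutions in buffer. Once microscopy shows single beads and the median is steady, base your criterion on that distribution.

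Third, redisperse the dried product in the same buffer. Freeze-drying can leave lumps tens of micrometres wide. Ten seconds at about 1,350 kW/m³ in 15 mL should bring them close to single-bead size. Follow them with the same time course and microscopy.

Fourth, test function. The effects of drying and strong sonication on binding capacity are unknown, as is the effect of either sonication treatment on bound RNA. Compare capacity and the electrophoresis profile of eluted RNA with those of untreated material.

Finally, redisperse your reference whenever it has been stored, since even one night of refrigeration can roughly double its median.

RNA probably bridges the beads while SDS protects them, but that is an inference from one bead type. If you plan to reformulate, include unloaded oligo(dT) beads and a detergent-free buffer as controls.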